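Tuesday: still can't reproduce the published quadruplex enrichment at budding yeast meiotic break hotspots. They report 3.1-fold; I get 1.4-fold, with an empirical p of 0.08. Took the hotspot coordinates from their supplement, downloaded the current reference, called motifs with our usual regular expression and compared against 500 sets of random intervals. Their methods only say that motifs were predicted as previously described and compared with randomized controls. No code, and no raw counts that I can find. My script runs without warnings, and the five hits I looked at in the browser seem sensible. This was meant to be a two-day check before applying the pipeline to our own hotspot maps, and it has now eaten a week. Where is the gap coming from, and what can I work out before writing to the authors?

My best bet is a different motif definition or background, but I should rule out an assembly mismatch first because it's quickest. Their coordinates may predate sacCer3, and sensible motif hits wouldn't reveal displaced hotspots. I'll check their build, lift over if needed, and confirm that hotspots fall mostly in promoters.

Next I'll follow the "previously described" citation. Yeast studies have allowed loops up to 25 nucleotides, whereas the usual limit of seven leaves only a few dozen nuclear motifs. If my overlap count is tiny, 1.4-fold is too noisy to interpret.

Then I'll run one small grid: tracts of at least two or three Gs, loop limits of 7, 12 and 25, and uniform, intergenic or GC-matched controls, all preserving interval length and chromosome and excluding mitochondrial DNA. Hotspots favour promoters and relatively GC-rich regions, so the background could move the ratio considerably. I'll count both motifs and hotspots containing one. Any combination near 3.1 is a candidate for their method, though not proof.

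This gets one more day. Then I'll send the authors the grid and ask for their build, motif coordinates, randomization procedure and raw counts. Meanwhile, if the pipeline recovers a planted enrichment and finds none in random intervals, I'll start on our own maps.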